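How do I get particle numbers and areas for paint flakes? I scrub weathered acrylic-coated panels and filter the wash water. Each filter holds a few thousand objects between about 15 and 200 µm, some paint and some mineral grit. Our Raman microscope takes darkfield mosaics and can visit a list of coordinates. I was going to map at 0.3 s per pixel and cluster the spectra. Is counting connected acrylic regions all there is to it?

That will probably read low. Short exposures give poor spectra near flake boundaries, so clustering trims the outsides and overlooks some flakes altogether. Losing around half the number and two thirds of the area is plausible, though these are not correction factors. Flakes can also be split, making counts erratic. Let the mosaic supply the shapes and use Raman for identification.

1. Clamp the filter flat so it stays in focus. Take the darkfield mosaic with more than about 50 pixels covering your smallest flake.
2. Apply a slight blur, then threshold each pixel against its Gaussian-weighted local mean minus a constant. Start with a 49-pixel window for large objects and a second pass at 9 pixels for small ones. A global threshold can miss many particles.
3. Mark several images by hand. Adjust the windows, constants and size boundary to minimise the mean relative error in count, total area and summed Feret (caliper) diameters. Inspect false positives and misses separately, since they cancel in totals. Human markers also disagree noticeably.
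4. Collect roughly 20 s at each object's centre and search a spectral library. For curled or hollow flakes, shift the point well into the material. Probe a few flakes in several places to see whether one spot is representative.
5. Count the confirmed paint flakes and sum their mosaic areas. With thousands of objects, measure a random n of the N detected and multiply both totals by N/n.

Touching flakes merge, so filter less water if yours are crowded. Low-contrast or mixed-composition flakes may still need careful mapping.

Reports vary between labs, so check this on your instrument. Lay one quick map over the mosaic, rejoin split regions, and take longer spectra of visible objects left unassigned. Mapped area divided by confirmed optical area is your recovery. Finer steps or longer exposures should improve it, at a considerable cost in time.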